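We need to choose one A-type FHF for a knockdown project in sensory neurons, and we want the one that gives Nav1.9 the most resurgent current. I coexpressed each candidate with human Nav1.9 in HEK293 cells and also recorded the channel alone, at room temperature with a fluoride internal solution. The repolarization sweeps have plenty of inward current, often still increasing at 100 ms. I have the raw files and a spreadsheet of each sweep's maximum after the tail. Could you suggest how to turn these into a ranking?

A ranking from that spreadsheet could pick the wrong FHF, because many of its maxima will belong to a current that is not resurgent. Nav1.9 resurgence peaks about 2 ms after repolarization and soon fades. The current still growing at 100 ms needs no FHF and is probably window current, an interpretation based on its voltage dependence. A-type FHFs can shift availability by about +10 mV, so this component may also differ among your candidates.

Go back to the raw files.

1. Use sweeps that hold at −120 mV, step to +30 mV for 20 ms, and repolarize for 100 ms to between +10 and −100 mV in 5 mV increments.
2. Superimpose normalized traces from each candidate on the channel-only traces, and locate the early hump missing from the latter.
3. Fix one measurement window, opening when control tails have mostly decayed and closing before the slow rise. This choice matters most. A 4 ms start is workable but should lose about a fifth of the peak at −70 mV, so begin sooner if the controls allow.
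4. Calculate 100 × (largest leak-subtracted inward current in the window)/(peak transient current near −30 mV). Do not subtract the end-of-step current, which would penalize each candidate by however much its slow current grew after the hump.
5. Record some 1 s repolarizations to confirm that the hump decays while the slow current remains.
6. Plot the final current against voltage and compare its shape with activation(V) × availability(V) × (V − Erev), where Erev is the reversal potential. Use each condition's own curves, and report this component separately.

Rank the candidates on the early percentage at a common voltage near −85 mV, where resurgence should be largest. Include the uncertainty across cells, so that a near tie does not decide your project.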